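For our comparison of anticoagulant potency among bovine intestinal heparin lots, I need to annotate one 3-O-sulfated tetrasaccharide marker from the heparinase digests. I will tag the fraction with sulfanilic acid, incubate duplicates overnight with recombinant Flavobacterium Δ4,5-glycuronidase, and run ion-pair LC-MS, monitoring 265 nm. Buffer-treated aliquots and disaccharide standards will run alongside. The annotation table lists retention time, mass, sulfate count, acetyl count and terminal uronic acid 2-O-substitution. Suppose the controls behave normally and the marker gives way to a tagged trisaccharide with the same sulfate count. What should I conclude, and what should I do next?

The glycuronidase removes an unsaturated uronic acid from the nonreducing end only when that residue lacks a 2-O-sulfate. Conversion to a tagged trisaccharide, about 158 Da lighter, therefore points to an unsubstituted terminal residue. The unchanged sulfate count says the same thing independently, since the departing sugar took no sulfate with it.

Could a contaminating 2-O-sulfatase have opened the way? An overnight incubation would give even a trace of it time to act. That is unlikely in a recombinant preparation, though, and the product would be one sulfate short. Sulfate loss in the ion source is also a poor explanation, because it would have to hide a sulfate on the parent completely, and I would still need to explain how the enzyme cleaved a blocked residue.

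Too little enzyme, too little time or competition from other oligosaccharides in the fraction would matter if the marker had survived, since I might mistake slow cleavage for resistance. Here it is consumed. More enzyme or time should take it no further, as the newly exposed glucosamine is not a substrate. Chemical breakdown should show in the buffer aliquots, and peeling from the reducing end would remove the tag. Losing the unsaturated residue removes the 232 nm chromophore, but the tag keeps my product visible at 265 nm. Its sulfonate is present in both parent and product, so it cancels in the comparison.

I can conclude with high confidence that the marker's terminal ΔUA is not 2-O-sulfated and that all its sulfates lie on the other three residues. This does not locate them further or reveal whether that uronic acid was originally iduronic or glucuronic, but the table asks for neither. I will enter it as unsubstituted at O-2, alongside the parent's retention time, mass, and sulfate and acetyl counts, and proceed with the lot comparison.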